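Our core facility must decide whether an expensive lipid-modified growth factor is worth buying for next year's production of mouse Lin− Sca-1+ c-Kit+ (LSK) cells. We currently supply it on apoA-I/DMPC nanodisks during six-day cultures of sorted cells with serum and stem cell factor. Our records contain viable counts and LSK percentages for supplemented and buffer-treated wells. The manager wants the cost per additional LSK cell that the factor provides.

The cost depends on how many cells would be lost if only the factor were omitted. Start with a well's yield, N = T × f, where T is its viable count and f is the LSK fraction of viable cells.

Let buffer wells yield B. Adding disks multiplies this by some amount c, so empty disks yield E = B × c. Loading the factor multiplies the yield again by g, giving L = B × c × g.

The records provide only L/B = c × g. Reading this as g assumes that c equals one. Yet cargo-free disks can increase both T and N in such cultures. Unchanged β-catenin cannot fix c at one, because this growth can occur without detectable stabilization. Nor can c be assumed to lie below one because HDL suppresses progenitors in fat-fed mice or under LDL stimulation, where it may merely counter excess cholesterol.

Separating the two unknowns requires measuring E.

1. Split each independent sort among buffer, empty disks and loaded disks.
2. Make c comparable in both disk groups by matching lipid composition, total lipid, apoA-I and feeding schedule. Match residual detergent in the controls.
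3. Test several empty-disk doses for the entire culture. The evidence is too limited to borrow a value of c.
4. Record T and calculate N. For both, obtain c = E/B and g = L/E within each sort, then use paired comparisons across sorts.
5. Using LSK numbers, calculate cost per additional cell = factor cost per well ÷ (L − E).

Since L − B = (L − E) + (E − B), dividing by L − B makes the factor look too cheap whenever the disks promote growth. If L − E is near zero, empty disks may deliver the same harvest for less. This prices cells with an LSK phenotype, and pricing functional stem cells would require transplantation data.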